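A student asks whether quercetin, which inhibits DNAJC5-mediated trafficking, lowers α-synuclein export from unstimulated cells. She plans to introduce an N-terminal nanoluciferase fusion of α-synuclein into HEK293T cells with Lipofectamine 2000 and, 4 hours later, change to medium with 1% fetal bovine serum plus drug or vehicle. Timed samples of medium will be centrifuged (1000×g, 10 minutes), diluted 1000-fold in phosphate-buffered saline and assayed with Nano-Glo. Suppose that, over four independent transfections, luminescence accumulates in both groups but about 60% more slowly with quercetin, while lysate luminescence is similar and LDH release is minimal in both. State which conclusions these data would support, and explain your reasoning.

The first thing to settle is whether less light means less reporter in the medium. Quercetin can absorb light and interfere with enzymes, and it is present only in the treated samples. However, her 1000-fold dilution would reduce a typical dose of tens of micromolar to tens of nanomolar. Absorption is negligible there, and a 60% loss would require unexpectedly potent inhibition of nanoluciferase. Similar lysate signals also argue against reduced expression or cell number, while minimal LDH release makes differential lysis an unlikely explanation.

The tag is another reasonable concern, since nanoluciferase is larger than α-synuclein and could hinder its recognition or export. Yet the fusion does accumulate outside largely intact cells, and that accumulation responds to the drug. Both groups carry the same tag, so partial hindrance would change the absolute rate without itself creating the difference. To mislead her, the tag would have to redirect the protein into a different, quercetin-sensitive route, and nothing here suggests that. An immunoassay of untagged protein would confirm that the size of the effect carries over.

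The remaining limit concerns mechanism. Quercetin affects many proteins, including kinases, so sensitivity to it cannot identify DNAJC5 as the target. That would require showing that DNAJC5 depletion lowers export and removes most of the drug's effect.

She can conclude that quercetin lowers basal export of the α-synuclein reporter from unstimulated HEK293T cells by about 60% under these conditions, and that reduced expression, toxicity and assay interference are unlikely explanations. This is consistent with a contribution from endogenous DNAJC5, although it does not prove one or mean that 60% of export uses that pathway.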